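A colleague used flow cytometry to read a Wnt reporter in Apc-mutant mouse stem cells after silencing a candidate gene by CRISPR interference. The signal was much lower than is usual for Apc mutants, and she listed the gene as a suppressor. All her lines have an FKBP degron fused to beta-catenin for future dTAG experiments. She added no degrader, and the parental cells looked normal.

Repeat the knockdown in Apc mutants with untagged beta-catenin, alongside the tagged mutants, and include nontargeting guides in both. Also compare protein levels in tagged and untagged cells with a beta-catenin antibody. A degron can deplete its protein substantially with no degrader present. Parental cells may tolerate this, while a phenotype driven by excess beta-catenin fades, so having the fusion in every line does not control for it. List the gene if silencing lowers the reporter in untagged mutants. If tagged mutants are already dim with control guides, the fusion itself suppresses.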